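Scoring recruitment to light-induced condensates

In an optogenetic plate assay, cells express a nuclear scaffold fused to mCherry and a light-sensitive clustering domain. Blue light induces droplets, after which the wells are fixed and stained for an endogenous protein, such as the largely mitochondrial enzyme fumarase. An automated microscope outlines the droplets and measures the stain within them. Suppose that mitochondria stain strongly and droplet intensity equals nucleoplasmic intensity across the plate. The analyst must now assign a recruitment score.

The scaffold is seen by its own fluorescence, whereas fumarase is seen only if an antibody binds it inside a fixed droplet. Nothing on this plate shows that such binding is possible. An antibody may recognise its target in mitochondria, nucleoplasm and even cytoplasmic aggregates while missing it in nuclear puncta. More wells would simply reproduce the error. An anti-mCherry well can also mislead, since it tests entry into droplets without testing whether fumarase epitopes are exposed.

The first plate should therefore contain droplets in which the target is independently visible.

1. Construct a GFP fusion of fumarase that preserves the antibody's epitopes. Leave out the mitochondrial targeting sequence and confirm that some fusion reaches the nucleus.
2. Reserve wells for the fusion alone and for fusion plus scaffold, in addition to the routine controls.
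3. Illuminate, fix and stain these like the assay wells, using the same fumarase antibody and a far-red secondary across the plate.
4. Segment control droplets on GFP, because segmenting on the stain would discard the very droplets it misses. For both channels, calculate E = (droplet − background)/(surrounding nucleoplasm − background).
5. Confirm antibody recognition of diffuse or cytoplasmic fusion in the same cells. Retain weakly expressing cells, and give endogenous wells their own exposure settings.

Where antibody E rises with GFP E, flat endogenous staining may be scored as "no detectable enrichment". Where only GFP E rises, the score is "undetermined". Different fixation, permeabilisation or antibodies may help, but each needs the control repeated. Tagging the endogenous gene is another option. A fusion that stays out of droplets leaves the stain unvalidated.

These wells establish detectability alone, since an abundant, shortened protein can enter droplets without native recruitment or direct binding. The failure itself rests on narrow, qualitative evidence, and its cause and prevalence remain unsettled.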